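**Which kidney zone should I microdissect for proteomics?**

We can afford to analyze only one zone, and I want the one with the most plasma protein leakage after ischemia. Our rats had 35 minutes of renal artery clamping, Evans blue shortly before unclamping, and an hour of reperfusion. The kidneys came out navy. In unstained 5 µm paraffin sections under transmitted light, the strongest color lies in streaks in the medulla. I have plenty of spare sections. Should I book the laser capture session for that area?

**Best answer:** Immunostain spare sections for albumin before choosing. Your streaks are probably vessels holding blood that entered after the injection. Leaked dye can be invisible on these slides even when the kidney is navy, so following the color could select for congestion. Quench peroxidase, include a no-primary slide, and pick the zone with the highest fraction of tubules showing luminal or diffuse cytoplasmic albumin. Don't count vessels or tiny uptake droplets. The evidence here is slim, but you can check whether albumin-positive tubules look colorless in the next unstained section.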